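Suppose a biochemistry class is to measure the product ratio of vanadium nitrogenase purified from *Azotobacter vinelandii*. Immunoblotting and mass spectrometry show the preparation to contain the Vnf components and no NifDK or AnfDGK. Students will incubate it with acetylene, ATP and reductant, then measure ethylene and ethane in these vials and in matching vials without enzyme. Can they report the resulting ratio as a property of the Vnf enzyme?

Start with the sources of each gas. The amount in a vial equals what the reagents and acetylene bring or generate, plus what each nitrogenase present produces. Subtracting the enzyme-free vial removes the first term and leaves a sum over nitrogenases.

Assigning that sum is difficult when it can have several terms. In *A. vinelandii* cells long starved of Mo and given vanadate, a mutant retaining only NifDK makes about as much ethylene and ethane as its parent. Ethane from such cells cannot by itself identify Vnf or Anf proteins.

Here, however, the preparation has been shown to lack NifDK and AnfDGK. The sum has a single term, so for either gas:

Vnf product = amount with enzyme − amount without enzyme.

It follows that:

Ethane as a percentage of ethylene = 100 × net ethane / net ethylene.

Students should calibrate each gas with its own standard and confirm that both peaks are measurable above the blank. No deletion strains are needed. They can then report the ratio as that of the Vnf enzyme under their assay conditions.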